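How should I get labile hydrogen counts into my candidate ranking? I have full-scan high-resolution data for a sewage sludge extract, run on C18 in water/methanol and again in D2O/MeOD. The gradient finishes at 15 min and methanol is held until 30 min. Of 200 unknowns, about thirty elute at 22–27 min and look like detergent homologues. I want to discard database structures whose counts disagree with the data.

**Best answer:** The usual approach is to pair features at nearly equal retention times and read off the mass difference. That can leave your detergents unpaired or wrongly paired, so you would discard correct structures. In D2O/MeOD, surfactants with a polar head and long apolar tail can leave the methanol hold up to about 10 min sooner, bunching into sharper peaks near the gradient's end.

Match in two groups. Start gradient features at ±0.4 min. For every hold feature, search from 13 min to beyond its normal time, checking 15–18 min first. Keep the late end because some will not move.

For n exchangeable hydrogens, look for a gain of (n+1) × 1.00628 in [M+D]⁺ or (n−1) × 1.00628 in [M−D]⁻. Watch for carbon-13 peaks 0.0029 Da below a single deuterium shift. Require consistent movement among homologues and, where available, corresponding fragments.

Filter candidates only on confirmed pairs, treating the rest as undetermined. The shift is documented for just one column type, so check yours with a late surfactant standard in both eluents.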